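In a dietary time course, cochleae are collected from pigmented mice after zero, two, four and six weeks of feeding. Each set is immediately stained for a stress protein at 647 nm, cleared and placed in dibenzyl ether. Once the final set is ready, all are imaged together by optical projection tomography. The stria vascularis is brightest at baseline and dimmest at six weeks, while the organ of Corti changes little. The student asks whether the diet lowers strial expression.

**1. What would be wrong with concluding straight away that the diet works?**

It could mistake storage for biology, because the baseline cochleae waited longest. Past one to two weeks in dibenzyl ether, the stria gains nonspecific fluorescence at 647 nm, and especially 790 nm, that can overwhelm antibody signal on any instrument detecting those channels.

**2. Don't a stable dye, a single session and background subtraction protect the comparison?**

They do not. The tissue adds light regardless of dye survival, the shared session made storage times unequal, and surrounding tissue lacks the glow that needs subtracting.

**3. How should the experiment be repeated?**

Clear each collection separately and image it within a week, using identical settings. Alternatively, clear in ethyl cinnamate, after confirming that residual pigment leaves the target visible and that stability extends to six weeks. Incubate without rocking to keep the organ of Corti intact. Because the onset is only roughly known, store no-primary controls identically and plot their strial intensity over time. An increase reveals the artefact and sets the longest acceptable wait.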